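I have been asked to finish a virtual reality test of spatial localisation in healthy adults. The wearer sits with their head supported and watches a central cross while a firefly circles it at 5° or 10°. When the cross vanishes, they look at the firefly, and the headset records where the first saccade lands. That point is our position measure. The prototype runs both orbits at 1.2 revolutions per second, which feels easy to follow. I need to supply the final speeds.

Each data point arises in two stages: attention follows the firefly, and then a saccade is programmed towards it. Attention copes up to about 2 rev/s, but saccades start landing inside the orbit far sooner, whatever device records them. I should expect the prototype's outer landings to fall about a third short. My speeds must therefore come from gain, which is saccade amplitude divided by radius.

First I convert rate f and radius R to linear speed, v = 2πRf. The prototype runs at 38 and 75°/s, and gain is roughly 0.39 + 0.56 exp(−0.010v).

Next I choose the lowest gain g I can tolerate. The decline is smooth, so this is my judgement. With g = 0.85, v_max = −100 ln[(g − 0.39)/0.56] comes to about 20°/s.

Then f_max = v_max/(2πR) gives 0.64 rev/s for the inner orbit and 0.32 for the outer. If the software needs one rate, it gets 0.32. This is the change that matters most.

The constants rest on limited evidence, and the scaling with linear speed is less certain than the undershoot. I will pilot stationary fireflies and speeds either side of each ceiling, blanking the firefly at saccade onset to limit adaptation. Short saccades stay in, since counting only hits would conceal the shortfall. I will refit with observer random effects, test whether radius adds anything beyond linear speed, and adjust the ceilings.

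For each wearer, I will check gain, fit peak velocity = a√amplitude to stationary trials, and look for moving trials below that curve. I must confirm that the headset samples fast enough for this.

Finally, I will analyse direction separately from amplitude. On a 12° orbit at up to 0.5 rev/s, a lag near 80 ms is typical, which gives me a rough reference. I will not interpret inward landings as where the firefly appeared to be.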